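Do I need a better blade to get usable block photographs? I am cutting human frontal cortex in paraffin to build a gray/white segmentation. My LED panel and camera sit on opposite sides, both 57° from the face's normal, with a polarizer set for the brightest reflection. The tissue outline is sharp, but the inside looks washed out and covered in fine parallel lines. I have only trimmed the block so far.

Try moving the panel first. You are at Brewster's angle for wax, which excludes buried tissue well but gives just the appearance you describe. The mirror reflection probably reports the wax finish so strongly that little anatomy survives.

Leave the camera and polarizer as they are. Lift the panel a few degrees and tip it down toward the block. Without cutting again, photograph a face containing cortex and white matter at several heights. If lines still overwhelm the anatomy, go higher. If tissue appears beneath the wax, as it would in a head-on picture, come back. Clamp the panel at the clearest setting with essentially no show-through.

Some lines should remain. Reduce them afterward with column normalization or a Fourier stripe mask that spares the center, plus median filtering.

Before thresholding, find the cortical ribbon by its shape, because the darker tissue may now be the brighter one. This advice rests on limited visual observations, with no established best offset, so check your chosen picture against the matching stained section.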